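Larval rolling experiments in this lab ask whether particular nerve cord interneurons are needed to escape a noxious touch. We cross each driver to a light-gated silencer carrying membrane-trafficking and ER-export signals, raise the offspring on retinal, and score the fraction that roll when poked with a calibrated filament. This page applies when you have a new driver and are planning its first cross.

1. Start Aion at 5xUAS, because this can silence adequately while 20xUAS can impair unlit larvae. That evidence covers one neuron type.
2. Start KCR1 with its validated 20xUAS lines, because 5xUAS is untested.
3. Score unlit larvae beside driver-only and effector-only controls. A significant light effect alone can conceal an abnormal baseline.
4. If they differ, eliminate stray light, which slow channels accumulate. Close Aion with 595 nm light and retest.
5. If the deficit persists, reduce expression. Otherwise you will underestimate the neurons' role in rolling.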